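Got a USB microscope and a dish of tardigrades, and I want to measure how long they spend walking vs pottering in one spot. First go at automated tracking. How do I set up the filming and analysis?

I'd film from above with dark-field lighting, track each animal in Fiji's free TrackMate plugin, and classify walking by how far it gets over several seconds.

1. Put a few animals in a thin film of water on 1 to 2% agar, since they slip on glass and plastic. Cover against drying and allow ten minutes to settle.
2. Clamp the microscope and light from the side with LEDs over a black background. Aim for at least 30 pixels per body length, lock exposure and focus, and photograph a ruler.
3. Record ten minutes at 5 to 10 frames per second, noting the temperature. Try one short clip through the whole analysis first.
4. Convert to a greyscale image sequence, then use TrackMate's thresholding detector and simple LAP tracker. Filter debris by size and export the positions.
5. Calculate net displacement over a sliding five-second window. Start by calling more than half a body length walking, and merge bouts shorter than two seconds into their neighbours.
6. Score a few minutes by eye, adjust the cutoff, and check it on another clip. Report walking as a fraction of tracked time per animal.

Avoid subtracting an averaged background, which can erase animals that stay put. If tracks keep swapping, film them singly, and if debris defeats thresholding, try SLEAP or DeepLabCut.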